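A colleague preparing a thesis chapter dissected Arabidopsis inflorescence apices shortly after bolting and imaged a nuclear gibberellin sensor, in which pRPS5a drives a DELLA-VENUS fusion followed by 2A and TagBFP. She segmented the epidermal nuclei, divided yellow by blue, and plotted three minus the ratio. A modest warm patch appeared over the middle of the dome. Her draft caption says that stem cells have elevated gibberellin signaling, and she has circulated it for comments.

The caption goes beyond the data. This reporter design has a reduced VENUS/TagBFP ratio at the meristem center even without a degron, for reasons that remain unknown. Her plot could therefore show a warm patch with no extra signaling. She needs to establish whether her dip is deeper than that of a nondegradable line grown in her own conditions.

The control should retain the promoter, both fluorophores, the linker and nuclear localization. A gibberellin-insensitive DELLA is the nearest match, but it may be silenced in the meristem, so she should also make a degron-free line and inspect expression in the generation she will use.

She should then image both genotypes identically and obtain R = VENUS/TagBFP for each epidermal nucleus. Apices should be superimposed by their centers, preferably marked with CLV3, and rotated to match primordia. Dividing each control by its peripheral median and averaging plants position by position gives a baseline, B(x). The bins must be small enough to resolve the stem cells, or the dip will be averaged away.

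The revised figure should show that baseline next to the sensor. She can plot 3 − R/B(x), provided three exceeds every ratio. The legend should acknowledge that this adjustment has not been validated and assumes the same proportional distortion in both lines.

The caption depends on a separate calculation. She should take each plant's center/periphery ratio from unadjusted R, divide the sensor average by the control average, and bootstrap plants from both lines. An interval convincingly below one supports her claim.

Finally, applied gibberellin should reduce the ratio in the sensor alone. A FRET sensor would offer independent evidence, although it reports concentration while degradation also requires receptors. She may well be right, since real signal and artifact can overlap. For now, the caption should say only that the ratio is lower centrally and the reason is unresolved.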